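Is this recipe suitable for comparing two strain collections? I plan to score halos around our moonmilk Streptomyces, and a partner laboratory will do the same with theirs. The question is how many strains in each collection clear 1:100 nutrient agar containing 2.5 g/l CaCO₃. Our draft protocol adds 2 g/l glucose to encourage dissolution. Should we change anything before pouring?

Keep the 2 g/l glucose and follow your draft.

Added sugar causes trouble when cave Streptomyces are screened on minimal agar. There it prevents many strains from clearing, and putting it in all the plates can hide most of the dissolvers. Someone seeking as many dissolvers as possible should use minimal agar with 2 g/l CaCO₃ and no sugar, read after 4 weeks at 28°C.

Your question, however, is about clearing on 1:100 nutrient agar, where the response runs the other way. Glucose promotes dissolution on that medium. You can expect something like a quarter of moonmilk strains to make halos with it, whereas leaving it out would probably give both laboratories nothing to compare.

Agree on the same carbonate powder, agar depth, temperature and reading day. Include uninoculated plates, note growth as well as halos, and describe the result as the proportion clearing dilute nutrient agar with glucose. Then pour the recipe as written in both laboratories.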